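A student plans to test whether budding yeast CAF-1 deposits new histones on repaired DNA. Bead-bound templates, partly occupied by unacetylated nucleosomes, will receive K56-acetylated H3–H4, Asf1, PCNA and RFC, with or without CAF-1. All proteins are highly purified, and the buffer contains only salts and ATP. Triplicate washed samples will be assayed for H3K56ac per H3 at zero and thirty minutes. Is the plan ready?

Model answer: The student is inferring delivery from the accumulation of a removable mark. This understates delivery whenever something erases the mark during the experiment. At a repaired break in living yeast, sirtuins apparently do so quickly enough to flatten the H3K56ac trace, and a brief rise emerges only with an inhibitor such as nicotinamide.

Such erasure requires a deacetylase, and sirtuins also require NAD+. This defined mixture contains neither, and acetyl-lysine is stable under ordinary assay conditions, so deposited histones keep their mark.

The plan can run as written. The student should measure H3K56ac and total H3 from the same washed beads and compare each ratio with its starting value. A larger increase with CAF-1 than without it would support CAF-1-dependent deposition.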